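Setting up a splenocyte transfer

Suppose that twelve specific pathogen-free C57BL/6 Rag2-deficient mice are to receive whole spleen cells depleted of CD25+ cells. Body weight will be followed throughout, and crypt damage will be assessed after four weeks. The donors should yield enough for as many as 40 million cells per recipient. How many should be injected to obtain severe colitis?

The correct inoculum is 20 million cells, given intravenously. Using the full yield prevents disease, although the mixture is identical. At 40 million, conventional CD4 cells number about 6 million, enough to protect the colon when accompanied by both B cells and the CD25−Foxp3+ regulatory cells that survive depletion. All three are required, which is why doses borrowed from purified CD4 transfers mislead. Always remove B cells before increasing the T cell number. Because the 20 million dose kills most recipients within four to five weeks, fix humane endpoints beforehand and monitor closely.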